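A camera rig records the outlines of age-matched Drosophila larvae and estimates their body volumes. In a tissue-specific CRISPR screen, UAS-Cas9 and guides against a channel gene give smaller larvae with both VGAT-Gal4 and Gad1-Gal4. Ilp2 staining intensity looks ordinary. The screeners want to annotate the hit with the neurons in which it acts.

Body volume reflects editing wherever a driver has been active. These drivers' usual larval patterns differ, each is only partly GABA-positive, and VGAT-Gal4 alone includes the growth-regulating insulin-producing cells. Equal shrinkage therefore need not come from shared neurons, and ordinary Ilp2 staining cannot exclude an insulin-independent effect.

It follows that those cells need isolating experimentally. Edit them using Ilp2-Gal4, then spare them in the VGAT-Gal4 cross using Ilp2-LexA and LexAop-Gal80. Confirm that they retain the channel, because early edits are permanent. Restored volume relative to matched controls implicates them, while remaining shrinkage suggests other, not necessarily GABAergic, cells.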